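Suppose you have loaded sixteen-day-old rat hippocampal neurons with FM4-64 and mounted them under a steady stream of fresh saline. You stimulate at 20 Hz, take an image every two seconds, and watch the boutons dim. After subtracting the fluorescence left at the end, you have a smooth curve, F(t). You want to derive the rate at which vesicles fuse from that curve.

Let vesicles fuse at rate k, losing a fraction f of their dye before retrieval. Then dF/dt = −fkF, so fitting returns fk. Losing half the dye halves the apparent rate.

Flow removes only dissolved dye, and FM4-64 leaves membranes slowly. To push f toward one, perfuse about 1 mM Advasep-7, a dye scavenger, throughout stimulation. Then k ≈ −(dF/dt)/F.

Findings differ between laboratories, so test this with faster-dissociating FM2-10, also with scavenger. If f is already one, destaining cannot accelerate. If it does accelerate, improve clearance before interpreting rates.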